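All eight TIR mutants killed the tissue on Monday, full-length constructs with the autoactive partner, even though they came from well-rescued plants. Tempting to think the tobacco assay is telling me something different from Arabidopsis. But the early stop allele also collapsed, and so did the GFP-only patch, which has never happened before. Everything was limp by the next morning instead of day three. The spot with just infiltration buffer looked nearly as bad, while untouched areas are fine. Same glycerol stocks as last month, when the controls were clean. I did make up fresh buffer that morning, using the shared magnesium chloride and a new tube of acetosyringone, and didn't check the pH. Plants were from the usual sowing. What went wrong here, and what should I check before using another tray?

Your fresh buffer is the best bet, because it damaged tissue without any bacteria. Overnight collapse in the controls means this run says nothing about the mutants.

The likely faults, in order, are:

- The magnesium chloride was too concentrated, through a dilution slip or a changed shared stock. Make your own and use 10 mM.
- The acetosyringone or its solvent was overdosed. Use 150 to 200 µM from a 100 to 200 mM stock, keeping DMSO around 0.1%.
- The pH was far off. Use 10 mM MES adjusted to 5.6 with KOH.

Check the pH of any leftover buffer and reread the stock labels and your calculation. Then infiltrate two leaves on each of two spare plants, without bacteria, using water, the suspect buffer if any remains, and buffer made from independent stocks. Add two more patches of that independent buffer, one substituting the shared magnesium chloride and the other the new acetosyringone. You should know by morning.

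If only the original mixture causes damage, it was probably a mixing error. If even water does, check for heat or watering stress and try another batch of plants.

Once the buffer is harmless, confirm on one plant that GFP and the early stop stay green while wild type plus partner collapses around day three, then repeat the panel.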